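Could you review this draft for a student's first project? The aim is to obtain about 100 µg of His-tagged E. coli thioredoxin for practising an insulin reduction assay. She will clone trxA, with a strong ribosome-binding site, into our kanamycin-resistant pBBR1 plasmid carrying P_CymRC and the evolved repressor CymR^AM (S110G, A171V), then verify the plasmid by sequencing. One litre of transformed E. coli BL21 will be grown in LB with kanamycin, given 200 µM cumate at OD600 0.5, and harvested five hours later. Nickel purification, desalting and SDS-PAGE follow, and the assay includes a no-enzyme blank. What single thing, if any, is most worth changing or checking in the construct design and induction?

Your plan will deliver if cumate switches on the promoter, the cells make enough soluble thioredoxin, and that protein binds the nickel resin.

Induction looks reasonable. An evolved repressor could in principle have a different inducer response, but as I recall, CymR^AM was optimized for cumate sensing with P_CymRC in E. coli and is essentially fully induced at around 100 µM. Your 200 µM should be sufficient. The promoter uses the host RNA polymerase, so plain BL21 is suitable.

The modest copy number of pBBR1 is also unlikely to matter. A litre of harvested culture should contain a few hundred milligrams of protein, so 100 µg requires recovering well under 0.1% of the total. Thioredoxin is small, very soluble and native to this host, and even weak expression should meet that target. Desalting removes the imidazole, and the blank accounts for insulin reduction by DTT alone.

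Nickel binding needs only an accessible His tag. That is part of the protein you have specified, and the planned sequencing will read through it along with trxA.

Would it matter if the repressor held the promoter less than fully off before induction? Leak causes trouble when the product harms the cells, when uninduced cells serve as a control, or when expression must be set at an intermediate level. None of these applies. E. coli tolerates large amounts of its own thioredoxin, the assay blank simply omits the enzyme, and she is using one high dose of cumate. Any thioredoxin made early is the same tagged protein and goes onto the same column. A tighter repressor or a finer dose response would therefore gain her nothing.

The quantity also suits the purpose. At about 13 kDa, 100 µg is nearly 8 nmol, enough for roughly fifteen 100 µL reactions at 5 µM, and her SDS-PAGE will show what she has recovered.

I see nothing in the construct or induction worth changing. She can go ahead as drafted.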